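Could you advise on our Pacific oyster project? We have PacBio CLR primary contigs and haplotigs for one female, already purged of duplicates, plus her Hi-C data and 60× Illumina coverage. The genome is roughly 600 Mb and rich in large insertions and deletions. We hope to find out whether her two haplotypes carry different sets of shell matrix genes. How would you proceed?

The natural first attempt is default FALCON-Phase followed by a pseudohaplotype comparison. However, the default discards unaligned haplotig ends, potentially tens of megabases, and pseudohaplotypes copy primary sequence wherever haplotigs are lacking. Instead, have the placement script report zero and full length as each placed haplotig's coordinates, while alignment still locates it. Losses vary, so use Merqury to confirm that missing half-depth k-mers scarcely rise from the input to both phases pooled. Then align unzip-style haplotigs against the phased primary, and verify each absent gene with depth and breakpoint-spanning reads.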